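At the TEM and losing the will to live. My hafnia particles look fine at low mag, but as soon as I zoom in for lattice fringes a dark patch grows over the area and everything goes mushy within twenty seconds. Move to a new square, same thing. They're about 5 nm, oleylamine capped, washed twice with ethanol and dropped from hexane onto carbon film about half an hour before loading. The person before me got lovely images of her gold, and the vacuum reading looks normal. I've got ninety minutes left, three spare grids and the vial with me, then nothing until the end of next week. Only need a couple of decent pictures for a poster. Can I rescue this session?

Yes, very probably. This sounds like carbon contamination from leftover oleylamine migrating into the beam, so try pinning it down first.

1. Give the loaded grid a beam shower. At low magnification, with the objective aperture out and the camera protected, spread a bright beam over a few squares for 10 to 15 minutes. Ask the operator for suitable settings.
2. Meanwhile, dilute a little sample fivefold in clean hexane and put one drop on each of two spare grids. Once dry, wick several drops of ethanol across each. Warm them at about 80 °C for 20 to 30 minutes, ideally under vacuum, or use a lamp.
3. Try the middle of the showered area. Focus and stigmate on one patch, shift to its neighbour, and immediately take a 0.5 to 1 second exposure. If that works, stay and collect your pictures.
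4. If it still darkens, load a baked grid by the halfway mark and shower that. If there is a plasma cleaner, give it 5 to 10 seconds at low power first, since longer can destroy the carbon film.

Check that the cold trap is filled, too. Even twenty seconds is enough for a poster image if you arrive already focused, so shoot lots of fresh patches and choose afterwards.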